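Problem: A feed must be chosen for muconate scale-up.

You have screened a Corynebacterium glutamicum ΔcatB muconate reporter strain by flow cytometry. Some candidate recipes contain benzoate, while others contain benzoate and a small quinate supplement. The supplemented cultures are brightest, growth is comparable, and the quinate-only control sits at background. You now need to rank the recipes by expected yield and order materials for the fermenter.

Action: Rank the recipes by muconate measured with HPLC or LC-MS before ordering. Quinate cannot become muconate here, yet even about 0.1 mM can amplify benzoate-driven fluorescence. A dark quinate control cannot exclude this, and whether the extra brightness means extra product is unestablished.

Run replicate cultures with neither compound, each alone, and both. Calculate E = (F_both − F_quinate)/(F_benzoate − F_neither) from mean fluorescence. Values reliably above 1 indicate enhancement. For future screens, delete qsuB to block quinate's diversion to protocatechuate, confirm that E approaches 1, and recalibrate.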